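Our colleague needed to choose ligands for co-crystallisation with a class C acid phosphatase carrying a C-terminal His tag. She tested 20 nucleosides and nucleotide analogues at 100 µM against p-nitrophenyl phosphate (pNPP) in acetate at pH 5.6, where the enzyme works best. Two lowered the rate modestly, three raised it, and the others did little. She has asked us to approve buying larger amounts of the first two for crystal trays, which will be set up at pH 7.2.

The purchase should wait, because her ranking describes pH 5.6 only. Inhibition can be much stronger at pH 8 even though the enzyme is slower, and a stimulator in acid can become an inhibitor there. Her best ligand could be among the 18 rejects. She should retest all 20 as follows.

1. Prepare 50 mM sodium acetate at pH 5.6, Tris at pH 8, and a phosphate-free buffer at pH 7.2 to match the trays. Include 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100 throughout.

2. Starting from 15 nM enzyme and 1 mM pNPP, establish linear time courses. Give slow conditions more time or enzyme instead of abandoning them.

3. Assay every ligand in every buffer at 100 µM, adding 1 mM for potentially weak ones that dissolve well.

4. Quench timed 60 µL samples in 100 µL of 3 M NaOH, since nitrophenol colour varies with pH. Read at 405 nm, subtract enzyme-free blanks and divide by the vehicle rate at the matching pH.

5. Retain every ligand that reproducibly inhibits beyond control scatter anywhere, and record the pH without averaging. Give the three stimulators a dose series across pH. Check them with tag-free protein and run size-exclusion chromatography, because a tag can alter both assembly and ligand response.

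6. Vary substrate (S) and inhibitor (I) at the inhibitory pH. Compare v = Vmax·S/[Km(1 + I/Ki) + S] with other models. Measure Km at each pH, since a Km shift alone changes percentage inhibition, and repeat in a second buffer.

She should then buy the confirmed inhibitors, giving priority to those effective at pH 7.2. If one works only at pH 8, trays near that pH are worth adding. The reversal has little evidence behind it and no known crossover point, so she cannot interpolate to 7.2. Inhibition also does not guarantee crystals.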